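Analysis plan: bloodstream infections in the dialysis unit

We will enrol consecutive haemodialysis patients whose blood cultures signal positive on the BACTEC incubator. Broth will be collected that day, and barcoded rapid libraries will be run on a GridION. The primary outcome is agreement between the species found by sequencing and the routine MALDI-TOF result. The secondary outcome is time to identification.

These specimens have already been cultured, so typically only 30–40% of bases are human. Perfect host depletion would multiply microbial yield by 1/(1−h), where h is the human fraction, or about 1.6-fold, while risking impure extracts that destroy pores.

We will therefore extract untreated broth with the inhibitor-removing QIAamp BiOstic Bacteremia kit. Extracts with A260/230 below 2.2 will receive a 1.8× AMPure XP cleanup and be withheld if still impure. Human reads will be removed computationally. Because supporting evidence is narrow, a pilot will check h and pore survival with our equipment.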